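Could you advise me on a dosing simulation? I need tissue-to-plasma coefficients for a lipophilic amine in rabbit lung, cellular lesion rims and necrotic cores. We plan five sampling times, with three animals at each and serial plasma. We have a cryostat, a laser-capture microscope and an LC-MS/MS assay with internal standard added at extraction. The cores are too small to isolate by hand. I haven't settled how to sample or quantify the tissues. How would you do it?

You'll need the laser for those cores, which means a good deal of processing before any standard meets the sample. Whenever that happens, an assay measures only what survives and comes into solution, and the fraction may depend on the surrounding material.

Your model would absorb each tissue's shortfall into its coefficient. The coefficients would be too low, possibly in the wrong order, and you could simulate a needlessly high dose. Such unequal shortfalls do occur with microdissection, probably from instability or poor release, but their size has to be found for each drug. Even matrix-matched calibrators won't show them.

I would tie the microdissected values to conventional homogenates, tissue by tissue. From every rabbit at every time, take lung and cellular lesions for both methods, trimming the lung off lesions destined for the homogenizer. Fit both data sets together with dC/dt = k × (R × Cplasma − C), where C is tissue concentration, k is the equilibration rate constant and R is your coefficient. Predict homogenates as C and microdissected samples as f × C, giving each tissue its own recovery factor f.

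For cores, borrow the cellular lesion factor, declare that assumption, and see whether other plausible values change the dose you would choose.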